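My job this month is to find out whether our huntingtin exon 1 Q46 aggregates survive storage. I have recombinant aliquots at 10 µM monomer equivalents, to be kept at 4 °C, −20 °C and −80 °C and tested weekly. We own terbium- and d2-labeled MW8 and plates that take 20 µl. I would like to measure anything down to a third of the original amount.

My instinct is to go down to 10 nM so that antigen cannot swamp the antibodies. However, MW8/MW8 TR-FRET has a floor of about 40 nM, and intact and degraded aliquots would probably both look empty. The picomolar figures associated with MW8 apply to electrochemiluminescence, where background is washed away.

If I start at 500 nM, a third is about 170 nM, or roughly four times the floor. That will do. I will resuspend each aliquot, dilute it tenfold in albumin and Tween-20 buffer, and mix 10 µl with 10 µl of antibodies. The recipe for 6 µl calls for 1 ng donor and 10 ng acceptor, so my wells need 3.3 ng and 33 ng. After an hour at room temperature, I will read at 665 and 615 nm.

The floor is not well established across labs. Before week one, I will therefore halve the concentration stepwise from 2.5 µM to about 20 nM and check that 500 nM sits high on the proportional stretch. Only a signal that rises on dilution would point to antigen excess.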